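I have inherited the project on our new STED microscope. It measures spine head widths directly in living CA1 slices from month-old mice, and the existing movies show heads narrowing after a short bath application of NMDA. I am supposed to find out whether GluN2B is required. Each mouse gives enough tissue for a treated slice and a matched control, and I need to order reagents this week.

Sharper images won't help if my drug leaves the trigger untouched. This kind of shrinkage depends on agonist binding and the GluN2B tail, and it continues without ions passing through the channel. I would ordinarily order Ro 25-6981, but it binds the amino-terminal domain, and spines still shrink when it has cut the current in half. I would get a beautifully resolved false negative. Ifenprodil shares that site, so I can't count on it either.

I need competition at the GluN2B glutamate site, which means ordering conantokin-G. One slice per mouse will receive 2 µM, starting 40 minutes before imaging and continuing throughout, while its partner receives vehicle. I'll record 30 minutes of baseline, apply 20 µM NMDA for 3 minutes, and compare baseline-normalized widths within each mouse at 50–60 minutes.

Most of the narrowing should disappear, although width isn't volume, so I'll size the experiment from a pilot. I'll also check that D-APV prevents narrowing and MK-801 spares it. Protection won't identify the receptor assembly, because the peptide also inhibits GluN2A/GluN2B receptors.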